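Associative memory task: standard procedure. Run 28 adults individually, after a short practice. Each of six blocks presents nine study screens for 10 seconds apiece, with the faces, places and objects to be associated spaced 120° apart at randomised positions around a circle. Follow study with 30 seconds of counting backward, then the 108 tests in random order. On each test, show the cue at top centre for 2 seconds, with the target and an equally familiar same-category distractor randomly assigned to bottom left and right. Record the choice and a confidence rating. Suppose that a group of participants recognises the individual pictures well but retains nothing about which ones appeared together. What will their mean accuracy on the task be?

The important detail is that the distractor is as familiar as the target and comes from the same category. Had it been a new picture, participants could have scored well just by choosing the one they recognised. Here both options feel equally old, and knowing that the answer should be a face, a place or an object does not favour either. Only memory for what appeared with the cue identifies the target.

Screen position offers no useful shortcut. Study positions are randomised, and the target is randomly assigned to the left or right at test, so a side preference earns half marks on average. Good picture recognition may make some participants feel confident, but that will not make their choices more accurate.

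Mean accuracy will therefore be at chance, about 50%. Over 108 two-choice trials, guessing gives an individual standard deviation of roughly 5 percentage points, and the mean of 28 such participants would usually fall within about 2 points of 50%. Performance reliably above that level indicates associative memory.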